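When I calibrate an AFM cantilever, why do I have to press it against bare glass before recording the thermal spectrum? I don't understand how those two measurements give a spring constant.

Pressing on glass calibrates the detector. The photodiode reports volts, but the thermal method needs the cantilever's motion in nanometers.

1. Glass is effectively rigid, so once the tip is in contact, each nanometer of piezo travel deflects the cantilever by one nanometer. If 50 nm of travel changes the signal by 1 V, the sensitivity is 50 nm/V. A soft surface would indent and inflate that number.
2. Well away from the surface, the cantilever jiggles through thermal motion. The area under the resonance peak in its spectrum gives the mean square signal, and multiplying by the sensitivity squared converts that to mean square deflection.
3. Equipartition says that a spring stores, on average, half of kBT in these fluctuations, so k = kBT/⟨x²⟩. At room temperature, kBT is 4.1 pN·nm. A signal of 4 mV rms would mean 0.2 nm rms, giving 4.1/0.04, or about 100 pN/nm (0.1 N/m).

The software also applies a correction because a vibrating cantilever bends in a different shape from a pressed one. The order is only a software convenience, so you can often press on glass last to protect a delicate tip.

Because sensitivity is squared, a 5% error there becomes about 10% in stiffness. Average several contact slopes, and remeasure the sensitivity if you move the laser or change medium.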